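Dear colleague,

How much does a label tell you about what carries it? The Pitx3 fluorescent reporter is used to sort dopamine neurons, yet it also lights up neurons with little dopamine machinery. Pool the glowing cells, and these extra neurons' transcripts appear to belong to dopamine neurons.

Likewise, a routine PCR assigns Listeria bacteria to serotypes by their marker genes. Some strains have gained or lost genes and give another serotype's bands, inflating its count. Both tests admit more than their names promise, which brings me to your project.

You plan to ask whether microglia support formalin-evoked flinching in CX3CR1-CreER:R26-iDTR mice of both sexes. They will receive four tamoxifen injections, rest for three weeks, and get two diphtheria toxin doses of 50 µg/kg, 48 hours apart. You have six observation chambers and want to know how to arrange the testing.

CX3CR1 is your reporter or band pattern, and dorsal root ganglion macrophages are the unintended members of the group. The rest does not save them from the toxin. Since they can promote pain, testing straight away would probably give microglia too much credit.

Unlike the neuron sorter or the microbiologist, you can separate your populations by time. Give formalin and score on the third day after the final dose, when the macrophages have repopulated but spinal microglia remain scarce. Then stain each animal's cord, ganglia and paw skin against toxin-treated controls. Do this even if only the second phase falls, since losing macrophages can produce that result too.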